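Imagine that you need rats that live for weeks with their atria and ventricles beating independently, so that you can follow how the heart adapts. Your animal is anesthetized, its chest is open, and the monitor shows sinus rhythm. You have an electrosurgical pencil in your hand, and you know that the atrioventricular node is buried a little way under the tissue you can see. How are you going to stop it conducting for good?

You'll be tempted to push a needle in. But current makes it grip the muscle, and pulling it free can make the animal bleed to death. Let the heat travel down instead. Lay a polished, blunt tip between the fat pad and the aorta, and coagulate for three seconds at twenty-five watts. Make that tip about 0.8 millimeters across. At two millimeters, expect to hit the aorta and lose most of your rats. Not every lab finds the same thing, so follow a small batch for four weeks before trusting it.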